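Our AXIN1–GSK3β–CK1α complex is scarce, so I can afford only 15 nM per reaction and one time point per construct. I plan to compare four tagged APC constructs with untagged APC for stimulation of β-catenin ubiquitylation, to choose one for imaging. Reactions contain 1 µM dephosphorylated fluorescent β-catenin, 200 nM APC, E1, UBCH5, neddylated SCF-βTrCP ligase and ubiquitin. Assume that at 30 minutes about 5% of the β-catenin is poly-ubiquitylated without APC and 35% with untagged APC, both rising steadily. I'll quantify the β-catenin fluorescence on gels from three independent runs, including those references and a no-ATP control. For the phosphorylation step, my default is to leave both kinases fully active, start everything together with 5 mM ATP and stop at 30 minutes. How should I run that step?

I need the gel to reflect how well each APC works, so the step APC accelerates has to remain limiting. Each β-catenin must bind the complex, be primed by CK1α, be phosphorylated by GSK3β and then reach the ligase. At 35% conversion I get 350 nM product from 15 nM complex, or about 23 turnovers, against roughly three without APC. That already reports repeated capture and release.

Should I phosphorylate first to remove a lag? That would let phosphorylated substrate accumulate even with a poor APC, hiding defects in recruitment or turnover. Throttling a kinase would cost signal and could change which step limits the rate. Both references are rising steadily and differ sevenfold, so I have no plateau to escape.

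The kinases will also phosphorylate APC, tightening its grip on β-catenin. Could substrate get stuck there? Some may, but product already exceeds the 200 nM APC and is still accumulating. If a tag worsens release, that is a defect I want counted.

ATP also goes into scaffold phosphorylation and ubiquitin activation, but even a hundred ATP per β-catenin would use only 0.1 mM of my 5 mM. Side reactions could drain ubiquitin or wear out the ligase, yet the steady rise argues against exhaustion by 30 minutes.

Once ubiquitylated, β-catenin has nowhere else to go, since I add no proteasome or deubiquitylase. The label is on the substrate, so longer chains spread the signal up the lane without multiplying it. The no-ATP lane defines background, and three runs with both references should expose a tag defect large enough to matter for imaging.

I'll keep my default, leaving both kinases fully active, starting everything together with 5 mM ATP and stopping at 30 minutes.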